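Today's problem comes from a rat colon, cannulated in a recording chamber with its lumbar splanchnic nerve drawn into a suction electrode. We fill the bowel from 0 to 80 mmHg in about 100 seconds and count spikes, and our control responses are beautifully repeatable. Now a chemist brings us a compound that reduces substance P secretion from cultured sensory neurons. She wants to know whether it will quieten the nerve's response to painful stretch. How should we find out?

Ask first whether your stimulus recruits the peptide. In mouse colon, that quick fill evokes firing with no detectable substance P component, so her compound could work perfectly and change nothing. Prolonged, high-pressure distension brings out a component worth about a third of the response.

So, relax the muscle with atropine and nifedipine, 10 µM each. Give two gentle reference ramps to 40 mmHg, which should release little peptide, and check that they agree. Apply compound or vehicle to separate colons and leave it on. Then fill once to 120 mmHg over about ten minutes. A mouse colon takes 1 mL/h, but you must find the rat's rate in pilots and use it for all three ramps.

At each pressure, subtract resting firing, divide by the peak increase in the second reference ramp, and multiply by 100. Compare the areas under those curves.

The evidence is slim and comes from mice, so include a group given an NK1 antagonist effective in rats. Unless it lowers firing, a negative result tells your chemist nothing.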